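# High no-peptide background in mouse splenocyte ELISPOT

In 24-hour IFN-γ ELISPOT assays, a kit's proprietary medium can give high no-peptide counts in just one immunization group. This happens with splenocytes from some BALB/c mice immunized with dendritic cells carrying an ovalbumin helper peptide, while mice immunized against a HER-2 class I peptide have low background. In base RPMI without serum, the same affected cells give very low background and still respond well to their peptide.

Such counts are easily read as activation in vivo, but they depend on the assay medium. Clean wells from other groups do not exclude a medium effect. An ingredient may stimulate the primed cells through cross-reactivity, although this has not been shown. Alternatively, kit medium may sustain cells already activated in vivo, in which case RPMI would hide real activity.

The effect is known for one kit medium, with fresh and thawed cells. Whether it extends to other helper peptides, other kits or human cells is not established. Base RPMI supports 24-hour recall, but is not established for longer incubations or very weak responses.

## Procedure

1. Alongside the kit medium, have base RPMI ready, with 2 mM glutamine, 0.1 mM nonessential amino acids, and standard concentrations of sodium pyruvate and penicillin-streptomycin. Add no serum.
2. Plate 400,000 splenocytes per well with 20 µg/mL matching peptide, alongside irrelevant-peptide, no-peptide and positive-control wells. Incubate for 24 hours, otherwise following the kit instructions. Freeze spare cells from each animal.
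3. Inspect and report each animal's no-peptide counts. Do not rely on subtracting high background, since this would understate recall if the same cells produce spots with and without peptide.
4. If kit medium gives high background, retest affected and clean animals' cells in both media, with and without peptide.
   - If background falls only in RPMI and recall survives, use RPMI throughout.
   - If recall also collapses, check viability and positive controls.
   - If both stay high, investigate handling and in vivo activation.
   - If neither does, suspect freezing or the first run.

Report background that disappears only in RPMI as medium-dependent, without inferring the cells' state at harvest. Keep the kit medium when background is low in every animal. If background is high and you cannot compare media, switch all groups to base RPMI for 24-hour recall.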